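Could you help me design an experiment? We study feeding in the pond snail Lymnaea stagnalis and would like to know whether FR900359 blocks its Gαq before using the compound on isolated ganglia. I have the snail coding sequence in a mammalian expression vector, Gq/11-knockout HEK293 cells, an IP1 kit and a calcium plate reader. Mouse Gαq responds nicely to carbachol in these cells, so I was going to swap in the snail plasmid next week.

You would be asking an invertebrate Gαq to fold in human cells and couple to their native M3 receptors. Nematode Gαq can be silent in that setting, even with the chaperone RIC-8A or extra M3, yet respond with both. Trying them in turn could make you abandon both, so begin with the pair. The joint requirement is established for just one nematode protein and receptor, and other labs have had mixed results. Your pilot must check what the snail protein needs.

1. For 2.8 million cells in a 10 cm dish, combine 3 µg snail Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine.
2. In parallel, prepare Gαq alone, Gαq with RIC-8A and Gαq with M3, replacing omitted DNA with empty vector. Give all four conditions a matched control lacking Gαq. Include mouse Gαq, remembering that it shows the assay works without showing that the conditions suit your protein.
3. After 48 hours, dispense 50,000 cells per well into a 384-well plate. Stimulate them for 40 minutes at 37 °C in LiCl buffer, with carbachol ranging from zero to 100 µM.
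4. Convert the readings to IP1 concentrations and subtract unstimulated from stimulated values. Accept a condition only when its response rises with dose and exceeds its matched control across three independent transfections.
5. If nothing responds, look at expression and localization before deciding that the protein is inactive. A flat trace tells you nothing about inhibitor sensitivity.
6. Use your own curve to choose the carbachol dose, because the highest concentration may not give the largest signal. Titrate FR900359 at that dose in an accepted condition, alongside a vehicle control.
7. Confirm any block by calcium mobilization. Report each assay's potency separately with its agonist dose, since the values may differ.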